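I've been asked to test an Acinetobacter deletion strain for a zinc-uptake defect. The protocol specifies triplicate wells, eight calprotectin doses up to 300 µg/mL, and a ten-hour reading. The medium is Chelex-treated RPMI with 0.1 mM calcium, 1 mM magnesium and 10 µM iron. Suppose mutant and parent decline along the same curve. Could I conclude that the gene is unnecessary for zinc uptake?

This recipe removes a whole class of nutrients and returns only some. Whenever that happens, growth may be set by an ingredient nobody meant to study. I remember that fly cells overproducing Hedgehog protein can look like poor secretors simply because they lack enough cholesterol to mature it.

What is missing from my list, apart from zinc? Manganese, and calprotectin will seize what remains of that too. If both strains stop for want of it, the parent's better zinc supply buys nothing. Matching curves could then make me discard a real uptake gene, so they wouldn't justify the conclusion.

Zinc has to be the only limiting metal. I'll put 25 µM MnCl₂ in the main dose series, twice what my highest dose can bind, and add no zinc. Experience elsewhere is mixed, so I'll keep the original recipe alongside to see whether masking occurs here. If it does, a gap should open with manganese and close when I also add 25 µM zinc.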